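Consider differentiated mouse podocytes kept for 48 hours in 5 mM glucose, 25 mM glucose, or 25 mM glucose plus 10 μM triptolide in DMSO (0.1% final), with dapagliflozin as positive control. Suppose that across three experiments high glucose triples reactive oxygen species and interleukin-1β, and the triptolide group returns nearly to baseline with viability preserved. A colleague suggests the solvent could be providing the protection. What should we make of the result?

My colleague's idea has a chemical basis, so I'll put numbers on it. DMSO at 0.1% is about 14 mM, and it does scavenge hydroxyl radicals. No vehicle-matched high-glucose group is described, so the design does not formally exclude it. But to explain this result, it would have to remove nearly all of a threefold rise in both oxidants and interleukin-1β. It reacts poorly with superoxide and hydrogen peroxide, and for hydroxyl radicals it must compete with concentrated cellular material and the glucose itself. Strong anti-inflammatory effects generally need several to ten times this concentration or more. I could believe a small contribution, but near-complete rescue is unlikely. Solvent stress is also unlikely at this level, and would tend to hide protection.

The triptolide dose gives me more pause. It inhibits transcription through the XPB subunit of TFIIH at nanomolar concentrations, so 10 μM is roughly a hundredfold or more above its usual active range. Cell loss could lower both readouts, but it would have to remove about two thirds of the cells, which the preserved viability argues against. Differentiated, nondividing cells may tolerate more than tumour lines do, although survival at this dose for 48 hours is surprising enough that I would check the stock and units. Living cells could also make less interleukin-1β because transcription is broadly suppressed. That would still be an action of triptolide, but it limits what I can say about mechanism.

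I would read the result as triptolide suppressing the glucose-induced rise in reactive oxygen species and interleukin-1β, with the solvent an unlikely explanation. Including 0.1% DMSO in the high-glucose control next time should leave both readouts close to threefold elevated. Before claiming a selective antioxidant or inflammasome mechanism, I would run a nanomolar dose series alongside a measure of nascent RNA synthesis.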